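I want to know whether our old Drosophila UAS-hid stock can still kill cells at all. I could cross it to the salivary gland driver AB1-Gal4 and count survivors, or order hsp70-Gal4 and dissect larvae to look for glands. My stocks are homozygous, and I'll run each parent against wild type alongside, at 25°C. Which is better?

Balancer-bearing escapers are the usual worry, but homozygous parents won't produce any.

Your plan does rely on a driver known by one organ's name. Such labels can conceal activity elsewhere, which misleads whenever an effect is assigned to that organ. AB1, like C147, T155 and 34B, gives no surviving larvae with hid, probably by killing vital tissues too. That is why people who need living, glandless larvae use GawB-derived hsp70-Gal4, unshocked and below 30°C, with moist yeast paste.

You, however, are asking only whether hid works, and killing in any tissue answers that. So use the AB1 you have. Collect similar numbers of eggs from all three crosses and count survivors. If both controls thrive and the test progeny die, your stock still kills.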